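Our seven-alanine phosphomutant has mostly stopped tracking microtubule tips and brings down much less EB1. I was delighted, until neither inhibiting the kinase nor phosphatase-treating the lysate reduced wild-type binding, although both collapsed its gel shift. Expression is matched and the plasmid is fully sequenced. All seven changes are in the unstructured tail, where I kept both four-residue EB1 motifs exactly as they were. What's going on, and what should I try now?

Most likely the alanines themselves weaken EB1 binding, independently of phosphorylation. Removing phosphate from wild type did nothing, and phosphorylation near SxIP motifs usually weakens binding anyway, because EB1 favours positively charged surroundings. I'd consider these causes, in order.

1. You changed flanking residues that contribute to binding. The four-residue core isn't the whole site, and nearby serines or threonines can make contacts or favour the bound conformation. Small losses at each of the two motifs could add up to a large one. Restoring those closest to each motif should rescue it.
2. Seven alanines changed the tail's behaviour, making it more helical or sticky and the motifs less accessible. In that case, fewer changes, or glycine or asparagine substitutions away from the motifs, should do less harm.
3. You disrupted something else, such as an unrecognised EB1 motif, another partner's site or O-GlcNAc modification. Look here if a distant residue matters or the defect appears only in cell material.

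The quickest test is to make wild-type and mutant tails in E. coli, where both should be unphosphorylated, and compare their binding to purified EB1. Keep the tags identical, retain any native dimerisation region and titrate roughly 0.1 to 30 µM, since a saturated pull-down hides differences. If the mutant is still weaker, the substitutions are responsible. If they match, compare phosphatase-treated full-length proteins purified from cells, and use mass spectrometry to look for lost partners, sugars or a protected phosphate, which a collapsed gel shift doesn't completely exclude.

Meanwhile, make one construct with only the motif-proximal alanines and another with only the distant ones. Use an EB1 structure with bound SxIP peptide to set the boundary, counting borderline positions as proximal. If the proximal set is responsible, test the changes around each motif separately, looking for partial losses. Score tip tracking at matched low expression, alongside a mutant with both IP pairs changed to NN as the negative control. Also image wild type with the kinase inhibitor, where I'd expect normal or stronger comets.

To learn what phosphorylation really does, phosphorylate the purified wild-type tail and measure binding directly. For now, don't use the seven-alanine phenotype as evidence that phosphorylation is required.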